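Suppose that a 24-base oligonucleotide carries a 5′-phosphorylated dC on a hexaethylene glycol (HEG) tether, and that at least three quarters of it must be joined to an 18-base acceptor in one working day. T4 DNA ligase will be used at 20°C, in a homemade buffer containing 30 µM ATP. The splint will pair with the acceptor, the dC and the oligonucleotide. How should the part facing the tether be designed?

Excess ATP can strand such substrates as adenylated intermediates, but this buffer is below the recommended ceiling of 33 µM.

The open issue is that two connectors, one floppy and one potentially stiff, must run between the same two points. A stiff connector that is too long probably holds those points farther apart than the floppy one can stretch, whereas a pliable one can bulge aside. This picture is inferred from yields and geometry, and has not been seen in structures.

Here the connectors are HEG and the unpaired splint bases. Adenines look attractive because they stack like a helix, but six of them would leave nearly all the substrate unjoined, and the ligase might be blamed for rejecting a tethered nucleotide.

The spacer must therefore either fit within the tether's reach or be able to loop out. A tether's typical span is about 0.79 times its extended length, so HEG, at 24.5 Å, covers about 19 Å. For n stacked bases, with m = n + 1, the span in ångströms is

d = √[(3.3m)² + (20 sin(17.3° × m))²].

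Two bases give 18.6 Å, a close match, while six give about 29 Å. At that excessive length, thymidines outperform adenines about fortyfold.

Place two thymidines opposite the HEG. Combine 3.3 µM substrate with 1.25 equivalents each of splint and acceptor, add ligase to 4 µM, and follow the reaction on a denaturing gel. Expect about 90% product in six hours.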